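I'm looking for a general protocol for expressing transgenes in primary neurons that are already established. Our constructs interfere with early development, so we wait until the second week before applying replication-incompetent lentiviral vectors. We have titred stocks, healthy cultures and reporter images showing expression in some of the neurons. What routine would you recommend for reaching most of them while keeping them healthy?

Build your routine around a mild hyaluronidase digestion during transduction. By the second week, neurons sit within a hyaluronan-rich matrix that is thought to hinder incoming particles. Plain vector consequently underperforms, and Polybrene is a poor remedy because it is toxic to neurons.

Make a threefold stock of bovine testicular hyaluronidase in complete medium each time, using 30 U/mL for a final 10, or 90 U/mL for a final 30. Remove enough conditioned medium for the warmed stock to supply a third of the finished volume. Add stock, then vector, and rock gently. Keep both on for a minimum of 48 hours before returning to one-third medium changes twice weekly.

A final 30 U/mL usually gives the better coverage, and neither dose should measurably reduce survival. Stronger treatment risks killing cells. After seven days, count reporter expression among NeuN-positive cells to exclude glia.

Replication is modest and the benefit declines with age, so verify efficacy and safety beyond day twelve. Check your readout against undigested wells, and skip the enzyme whenever you need intact perineuronal nets.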